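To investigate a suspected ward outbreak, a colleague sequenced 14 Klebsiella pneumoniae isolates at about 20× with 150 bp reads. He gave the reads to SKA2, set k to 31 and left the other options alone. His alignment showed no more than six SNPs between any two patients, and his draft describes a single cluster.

These distances are probably too small. At 20×, real k-mers often fail to reach the default minimum count of 5, and an alignment can lose most of its true SNPs without warning. He should run `ska cov` at k=31, including the lowest-depth isolates, and find the histogram's trough between errors and genuine k-mers. He should then repeat `ska build` from the reads with that `--min-count`, likely 3, which should recover about nine SNPs in ten. Scaling up the old distances is unreliable, so the cluster must be judged on recomputed ones.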